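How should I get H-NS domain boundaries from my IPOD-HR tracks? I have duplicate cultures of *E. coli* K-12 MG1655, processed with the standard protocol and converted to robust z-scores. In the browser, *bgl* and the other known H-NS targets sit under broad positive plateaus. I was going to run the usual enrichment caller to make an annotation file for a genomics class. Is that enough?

Run the enrichment caller as planned. Smooth at 256 bp and 512 bp, seed where the 512 bp median over at least 1,024 bp tops the 256 bp track's 90th percentile, and extend while it stays higher, stopping at zero crossings. Keep reproducible, well-mapped domains with little transcription.

You would also need negative calls if silencer-bound DNA were depleted from the interphase, as happens in *Vibrio cholerae*, or if its sign were unknown. Your known H-NS targets are positive in your own samples, so conventional calling suits them.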